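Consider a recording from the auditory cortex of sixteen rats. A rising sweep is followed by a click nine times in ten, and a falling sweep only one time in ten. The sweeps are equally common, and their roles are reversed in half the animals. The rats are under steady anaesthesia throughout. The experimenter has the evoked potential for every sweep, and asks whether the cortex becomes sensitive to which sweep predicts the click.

Can she simply subtract one average from the other? Recall when that gets us into trouble. A person racing to detect a target may know what a cue means but get ready only occasionally. The larger P300 seems to come with those prepared trials, so the average mixes knowing with using. In that setting, we compare cues at equal response times and also compare fast and slow responses to the same cue. The evidence varies among laboratories, so try both on any speeded data you collect.

These rats, however, are anaesthetised. They have no task, and they cannot choose to prepare a response on some trials and hold back on others. The ordinary subtraction is the right analysis.

Choose a window in advance that closes before the click. For each rat, subtract the mean response to the weak predictor from that to the strong predictor, once for early trials and once for late trials. Estimate the change and its confidence interval with the rat as your unit. Because the sounds were counterbalanced, an emerging difference supports sensitivity to their predictive roles.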